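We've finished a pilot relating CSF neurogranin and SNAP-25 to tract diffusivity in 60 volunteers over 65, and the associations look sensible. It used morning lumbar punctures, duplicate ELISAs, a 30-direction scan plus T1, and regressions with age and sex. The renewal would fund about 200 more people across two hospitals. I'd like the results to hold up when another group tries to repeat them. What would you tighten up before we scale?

I'd tighten site comparability first. Use one CSF protocol, with identical polypropylene tubes, collection volume and spin, and freezing within two hours. Assay centrally with one kit lot, randomized plates and two pooled QCs.

Match voxel size, b-values and echo time, and add reversed phase encoding and, if possible, a second shell (b = 1000 and 2000) for free-water correction. Scan about five people at both hospitals, and recruit similar participants at each.

Preregister one primary marker, tract and metric, powered for a smaller effect than the pilot's. Two hundred people gives about 80% power for r = 0.2. Prespecify site, motion, amyloid status and white matter hyperintensities as covariates, and check whether associations survive adjustment for Aβ40, since CSF proteins tend to vary together. Keep the pilot out of the confirmatory analysis.

Larger ventricles may both dilute proteins and inflate diffusivity through CSF contamination. Starting with the pilot, report each protein's coefficient with and without head-size-adjusted ventricular volume, since adjustment can also remove real neurodegeneration.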